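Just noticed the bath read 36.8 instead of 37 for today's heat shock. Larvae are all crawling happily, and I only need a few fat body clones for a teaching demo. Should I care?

No, 36.8°C is fine. It is well within the range that induces hs-FLP, and 0.2°C is within the error of many bath displays. Shock length and how quickly the vial warms matter much more, and you only need a few clones anyway.

Put the larvae back at their usual temperature and carry on. With a flip-out reporter, you should see labeled cells in 24 to 48 hours. Before the demo, check a few larvae under a fluorescence stereoscope, since bright fat body cells usually show through the cuticle, and set aside the best ones.

Expect many of the "clones" to be single cells, because larval fat body cells grow without dividing. For the same reason, if you are using mitotic recombination, such as MARCM, the shock needs to happen in the first several hours of embryogenesis.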